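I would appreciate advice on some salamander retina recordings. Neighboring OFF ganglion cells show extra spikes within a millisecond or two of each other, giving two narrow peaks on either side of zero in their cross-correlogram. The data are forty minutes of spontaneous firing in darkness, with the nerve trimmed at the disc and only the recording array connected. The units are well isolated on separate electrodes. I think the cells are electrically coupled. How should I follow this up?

A hasty count of coincidences would include those expected by chance, so subtract a correlogram made from jittered spike times.

Brief excitation is misleading after an optic nerve shock, when it can survive gap-junction blockade and may reflect altered excitability, even with no antidromic spike and a negative bath control. Your firing is spontaneous, so that cause is absent, and coupling is the right working interpretation.

Go ahead as usual. Measure the excess coincidences per spike, check that they persist with chemical transmission blocked, and test whether 100 µM meclofenamic acid reduces them.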